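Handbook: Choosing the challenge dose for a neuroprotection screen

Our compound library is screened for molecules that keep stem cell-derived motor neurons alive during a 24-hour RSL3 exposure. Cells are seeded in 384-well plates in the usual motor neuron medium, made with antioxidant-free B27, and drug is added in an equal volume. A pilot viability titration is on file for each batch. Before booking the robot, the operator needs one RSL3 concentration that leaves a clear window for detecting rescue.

1. Read the full recipe for thiols and other antioxidants. β-Mercaptoethanol (BME) can block RSL3 killing despite antioxidant-free B27, leaving little death for a hit to prevent. Repeat any pilot that contained it.
2. Exchange the wells into BME-free medium and dilute all drugs in that medium. Topping up with an equal volume leaves half the BME behind.
3. Titrate one batch with and without BME, at matched density, in twofold steps from 2 µM to below 1 nM for 24 hours. Protection rests on limited evidence and varies between labs, so this checks it locally.
4. Compute viability as 100 × (treated − blank) / (vehicle − blank), with controls for each medium. Check that vehicle wells tolerate BME withdrawal, since normalization would hide that damage.
5. Take the lowest dose giving nearly complete killing on the BME-free curve, and screen in that medium. A dose taken from a protected curve could overwhelm modest hits.
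6. Require rescue by 1 µM ferrostatin-1, plus BODIPY-C11 oxidation in GFP-free cells, to establish that the dose causes ferroptosis.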